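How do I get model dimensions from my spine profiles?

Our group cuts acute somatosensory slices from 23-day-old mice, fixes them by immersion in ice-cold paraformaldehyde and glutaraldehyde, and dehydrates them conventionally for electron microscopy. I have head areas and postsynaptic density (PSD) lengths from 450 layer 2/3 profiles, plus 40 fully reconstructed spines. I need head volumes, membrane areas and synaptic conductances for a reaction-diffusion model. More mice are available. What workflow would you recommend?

Calibrate heads and PSDs separately before building anything. With your preparation, heads can end up much smaller than in high-pressure-frozen tissue even though PSDs are unchanged. Importing them directly could inflate the concentration change from a given calcium influx about 1.8-fold. Expanding the whole reconstruction would make PSD areas, and the conductances based on them, about 50% too large. A factor taken from overall slice shrinkage may suit neither structure.

1. Divide tissue from each new mouse between your existing protocol and high-pressure freezing with freeze-substitution. Freeze within minutes of dissection, and keep the layer, resin and section orientation the same.
2. Sample roughly 300 random head profiles per condition. Accept those with a PSD, a facing bouton full of vesicles and no mitochondria.
3. Trace each head's cross-sectional area, and measure its PSD length along the curve.
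4. Multiply the fixed head areas by trial values of k, and choose the value that minimizes χ² against the frozen distribution. Assuming equal shrinkage in all directions, the linear factor is S = √k. Make a separate comparison for PSD lengths.
5. Multiply head lengths and diameters by S, head cross-sectional and membrane areas by S², and head volumes by S³. Until your calibration is ready, use 1.22, 1.49 and 1.81 respectively, and leave PSD lengths and areas alone.
6. Overlay the rescaled and frozen distributions. They should agree from the smallest heads to the largest, or a single factor is inadequate.
7. Compare factors between mice, and run the model with and without correction.

Do not extend the head factor to necks, which may actually be thinner in frozen tissue. The starting values rest on limited evidence, and reports from different labs conflict, so your own comparison takes priority. Perfusion-fixed adult cortex, for example, may need no head correction. Even frozen slices only approximate living brain, because slicing can cause swelling.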